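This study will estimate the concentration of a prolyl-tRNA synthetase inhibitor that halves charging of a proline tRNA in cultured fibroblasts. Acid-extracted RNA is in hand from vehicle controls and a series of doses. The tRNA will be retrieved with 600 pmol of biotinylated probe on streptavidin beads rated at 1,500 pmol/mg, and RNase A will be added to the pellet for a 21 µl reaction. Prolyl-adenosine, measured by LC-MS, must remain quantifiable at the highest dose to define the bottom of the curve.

Bead mass will be settled before any curve is fitted, starting from 1.25 × 600 pmol ÷ 1,500 pmol/mg, or 0.5 mg. We will add no further safety margin, because doubling an adequate pellet in this volume can forfeit most of the product and hide the lower plateau. As support for that effect is limited, a triplicate pilot will compare 0.25, 0.5 and 1 mg. The least mass approaching the best signal will serve for all doses. Any further sensitivity will come from a larger RNA input, identical across samples.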